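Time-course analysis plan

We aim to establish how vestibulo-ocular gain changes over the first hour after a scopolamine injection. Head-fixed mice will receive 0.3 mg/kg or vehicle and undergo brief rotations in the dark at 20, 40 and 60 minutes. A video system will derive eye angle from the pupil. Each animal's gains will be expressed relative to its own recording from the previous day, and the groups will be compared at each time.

All recordings, including vehicle and previous-day sessions, will follow topical pilocarpine plus brimonidine 0.2%/timolol 0.5%, so that eye treatment cannot explain a group difference. Scopolamine prevents pilocarpine from acting fully on the iris sphincter, reportedly leaving the pupil too large to track, and any other muscarinic drop would share that weakness. Brimonidine bypasses the blockade by lowering noradrenergic input to the dilator. Since this pairing has not been formally validated, preliminary sessions will identify the least amount that preserves tracking in darkness through the final time point under scopolamine.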